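Does a heavy pellet prove a good yield? Calcium added to a mild seaweed extract precipitates the polymer alginate, but brings down so much else that weighing greatly overstates it. A bulk result measures one component only when the rest are known to be small.

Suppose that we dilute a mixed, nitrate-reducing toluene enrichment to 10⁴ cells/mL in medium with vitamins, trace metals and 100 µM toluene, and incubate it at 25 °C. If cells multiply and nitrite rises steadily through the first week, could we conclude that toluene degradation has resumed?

This inference also reads one component from a total, which other contributors can only enlarge. Nitrite stands in for the pellet, and respiration on additives for the extra solids, so we could announce recovery prematurely.

In comparably diluted benzene enrichments, growth and about 0.5 mM nitrite can precede benzene consumption, probably through vitamin use by other organisms. Degradation arrives with slower nitrite accumulation. For toluene this is only a suspicion, to be settled as follows.

1. Report early nitrite as nitrate reduction, without converting it to toluene.
2. Inoculate toluene-free bottles, where similar nitrite would indicate other donors.
3. Measure toluene by gas chromatography in replicate and uninoculated bottles, continuing after nitrite slows.
4. Conclude that degradation has resumed only when toluene falls below the uninoculated controls.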